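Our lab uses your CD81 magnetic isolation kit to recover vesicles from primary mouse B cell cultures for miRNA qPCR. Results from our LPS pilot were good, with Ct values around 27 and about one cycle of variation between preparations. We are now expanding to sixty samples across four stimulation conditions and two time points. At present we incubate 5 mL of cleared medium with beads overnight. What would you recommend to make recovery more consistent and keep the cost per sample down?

First check that CD81 capture works in all four conditions. Mouse splenic B cell vesicles carry plenty of CD81 after a week with LPS, but can have little with IL-4 alone, so poor capture could look like lower miRNA release. CD9 is more dependable across these stimuli. Beads may still catch vesicles with little CD81, and other stimuli or culture lengths may differ, so compare CD81 and CD9 beads by qPCR for each condition and time point. If CD81 falls behind in some groups, use CD9 for all sixty samples.

Otherwise I would keep the method, since Ct values around 27 with one cycle of spread are a sound starting point. The best saving is likely to come from using less medium and fewer beads, and the best gain in consistency from standardized handling.

Before scaling up, test 1, 2.5 and 5 mL of pooled medium with proportional bead amounts, plus 5 mL with half the beads, in duplicate. Halving input should cost about one cycle. Include your weakest condition and rarest miRNA, aiming to stay below about Ct 32. Also recapture the leftover medium from your strongest condition with fresh beads, because substantial remaining signal suggests saturation that could hide treatment differences.

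For the main experiment, I would do the following:

- Keep seeding density and medium lot constant, and record viable counts at harvest, since stimulation changes both proliferation and death.
- Clear every sample identically, for example at 300 × g for 10 minutes and 2,000 × g for 20 minutes. Freeze at −80 °C and thaw once, after checking that frozen medium performs like fresh.
- Use one bead lot, resuspend before every dispense, and fix the overnight incubation at, say, 16 hours at 4 °C with rotation.
- Process batches of about 16, with all conditions and time points represented, plus an aliquot of pooled reference medium.
- Lyse directly on the beads and add cel-miR-39 to the lysis buffer. This tracks extraction and reverse transcription, while the reference pool also tracks capture between batches.
- Include cell-free medium and isotype bead controls, because even EV-depleted serum contributes miRNA.

Normalize to the spike-in and viable cell count for output per cell, or to two or three validated stable miRNAs for cargo changes. U6 is unreliable in vesicles.

If smaller inputs give too little signal, concentrate the 5 mL to about 0.5 mL on a 100 kDa filter and retitrate the beads. Don't economize by reusing beads or dropping biological replicates. Duplicate qPCR wells are usually enough.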